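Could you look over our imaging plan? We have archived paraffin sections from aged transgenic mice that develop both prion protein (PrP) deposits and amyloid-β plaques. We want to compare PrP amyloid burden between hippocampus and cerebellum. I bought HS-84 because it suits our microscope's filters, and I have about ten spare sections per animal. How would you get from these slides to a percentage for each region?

Ordinarily you would threshold HS-84 fluorescence, but that assumes it reveals your PrP cores. In human F198S prion disease, cerebellar cores can stay unlabelled while neighbouring material, probably amyloid-β, glows. Whether your mice behave similarly needs testing. In both regions, compare HS-84 with thioflavin S, mid-region PrP and amyloid-β staining on successive sections, including a known HS-84-positive control. Keep HS-84 only if it fills the thioflavin-positive, PrP-positive cores, and otherwise use thioflavin S. Exclude amyloid-β deposits, divide confirmed core area by tissue area sampled, and multiply by 100.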